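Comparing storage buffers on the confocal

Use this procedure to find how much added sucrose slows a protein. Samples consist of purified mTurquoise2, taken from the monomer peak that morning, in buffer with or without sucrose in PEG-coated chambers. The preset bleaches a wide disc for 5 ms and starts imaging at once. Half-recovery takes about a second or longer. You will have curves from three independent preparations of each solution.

1. Confirm the sample's composition. In nuclei, a few percent of slow molecules can bleach heavily and lower a fitted coefficient without any change in the fast majority. Labs disagree about whether free fluorescent protein behaves that way, so cell work needs its own residual check. Fresh monomer in a coated chamber has nothing to create that pool, so use the ordinary analysis.

2. Verify that the preset was used. Its bleach is hundreds of times shorter than recovery, so it can be treated as instantaneous.

3. Subtract background, correct for imaging losses and divide by the pre-bleach signal. This prevents fading from distorting the curve.

4. Fit a single diffusion coefficient, because only one species is moving. For a uniform disc of radius w with lateral recovery, D ≈ 0.224w²/t½, where t½ is the half-recovery time.

5. View the residuals and images as usual, since flow or focus drift can spoil a run.

6. Report the ratio of coefficients with uncertainty across preparations. It directly measures how much sucrose slows the protein.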